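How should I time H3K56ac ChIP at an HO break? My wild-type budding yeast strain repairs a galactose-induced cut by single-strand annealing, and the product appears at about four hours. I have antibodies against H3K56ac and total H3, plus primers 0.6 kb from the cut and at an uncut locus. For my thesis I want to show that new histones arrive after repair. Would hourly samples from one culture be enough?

Best answer: That culture will probably give a flat H3K56ac/H3 trace, because sirtuins appear to erase the mark before it accumulates, even with the checkpoint active. Split it, and keep one half in 25 mM nicotinamide, a sirtuin inhibitor, from before reassembly onward. Sample both halves closely around product appearance, since even the protected signal fades. Plot (H3K56ac IP/input)/(H3 IP/input) against its precut value, separately for each locus. Look for a brief rise specific to the treated break. The evidence for this is narrow, so establish the timing in your own strain.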